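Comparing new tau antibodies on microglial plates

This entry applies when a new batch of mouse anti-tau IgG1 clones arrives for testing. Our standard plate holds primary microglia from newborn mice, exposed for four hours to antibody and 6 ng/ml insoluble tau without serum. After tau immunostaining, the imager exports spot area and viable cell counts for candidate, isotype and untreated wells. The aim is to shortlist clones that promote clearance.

1. Divide each clone's above-background spot area per viable cell by the isotype value, because preparations vary.
2. Shortlist the lowest ratios, expecting around 0.5. Staining shows undigested tau, and Fcγ receptor engagement accelerates digestion.
3. Do not reward bright wells. Complexes that miss these receptors still accumulate and can double the signal.
4. Retest hits with anti-CD16/CD32, added 1.5 hours ahead and titrated up to about 3 µg/ml. A rebound supports clearance over masking or blocked entry. Always include this check, since the pattern rests on few antibodies.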